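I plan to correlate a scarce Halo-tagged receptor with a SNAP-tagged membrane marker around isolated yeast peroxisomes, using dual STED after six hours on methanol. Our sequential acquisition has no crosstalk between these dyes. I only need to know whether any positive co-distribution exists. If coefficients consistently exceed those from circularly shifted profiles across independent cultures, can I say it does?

Bleed-through is the obvious worry, but your acquisition excludes it.

What catches my eye is a coefficient that depends on signal quality as well as biology. Such mixed scores mislead when you rank groups, as when memory tests reward forgetting a picture as though it were spotting a change. A scarce receptor can appear in STED as scattered dots, probably through chance detection, making it seem less associated than an abundant one. That is why comparisons call for confocal GFP against a Halo-tagged marker in STED.

Your coefficient may well be reduced too. However, independent noise pulls correlation towards zero and cannot create a consistent positive excess, and you are asking only whether one exists. So yes, that result would support co-distribution. Keep both channels in STED, trace the membranes, and report the coefficients against the shifted profiles as planned.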